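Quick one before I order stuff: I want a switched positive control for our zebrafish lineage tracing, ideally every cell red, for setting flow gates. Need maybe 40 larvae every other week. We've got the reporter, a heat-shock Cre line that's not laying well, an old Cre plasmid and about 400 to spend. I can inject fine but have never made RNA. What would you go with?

I'd buy TAT-Cre protein and use it to make a permanently switched line. A small vial should fit your budget, though check the price with shipping. Once the reporter has recombined in the germline, an ordinary cross gives you uniformly red larvae.

- Dilute to 1 µg/µL in ultrapure water on ice that morning.
- Inject 1 nL (1 ng) into the cell of one-cell reporter embryos. Lower doses give mosaics or nothing, probably because protein isn't replenished. Lots may differ, so first compare 0.5, 1, 2 and 5 ng.
- At four days, pick evenly red larvae lacking the original colour. Raise 20 to 30 healthy ones, outcross at about three months, and raise fully red offspring as your stock.
- Use switched males for routine crosses to avoid maternal fluorescence. One good clutch from a heterozygote should supply your 40.

Until then, inject about 80 carriers every other week (160 eggs if half carry the reporter), allowing for losses and mosaics. Run unswitched and nonfluorescent larvae of the same age alongside, and expect some dark cells even in the stable line, since few promoters work everywhere.

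Ready-made Cre mRNA also works. Order it capped, polyadenylated and codon-improved, with a nuclear localisation signal, and store single-use aliquots at -80 °C. Try 50, 100 and 300 pg, using gloves and RNase-free water and tips.

The cheapest route is crossing heat-shock Cre males to reporter females, provided they still fertilise, then giving the embryos 30 to 60 minutes at 38 °C around shield stage and raising the reddest. I'd skip the plasmid, because injected DNA expresses very mosaically.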